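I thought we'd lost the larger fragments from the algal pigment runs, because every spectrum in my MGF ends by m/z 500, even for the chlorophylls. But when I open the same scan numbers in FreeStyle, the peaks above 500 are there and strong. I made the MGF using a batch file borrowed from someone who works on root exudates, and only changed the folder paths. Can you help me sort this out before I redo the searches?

The borrowed batch file is almost certainly trimming the spectra during conversion. A cutoff at 500 would make sense for small root metabolites. Your raw data are intact, so you should only need to reconvert.

1. Open the batch file in a text editor and search for 500. If it calls msconvert, look for something like --filter "mzWindow [50,500]" and delete that whole filter. If it isn't there, check any configuration file passed with -c, and any script run afterwards.

2. Review the other inherited settings. A threshold filter can discard weak diagnostic fragments, scanTime can remove late eluting pigments such as pheophytins and carotenes, and polarity can drop scans you need.

3. Convert one file into a new folder with a minimal command: msconvert sample.raw --mgf --filter "peakPicking vendor msLevel=1-" --filter "msLevel 2" -o mgf_new. Keep peakPicking as the first filter so that Thermo's centroiding is used.

4. Open the new MGF as text and compare a chlorophyll scan with the same scan in FreeStyle. Pheophytin a is also a handy check if you have it, as its precursor at 871.57 should give strong fragments near 593.28 and 533.25.

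5. If they agree, reconvert everything and check that the number of BEGIN IONS entries in one file matches its number of MS2 scans.

If you can't find a cutoff in the script, use MSConvertGUI with just those two filters. If the large peaks turn out to be present in the MGF text, the limit is in the import or display settings of whatever you used to view it.

Before searching, check any borrowed search settings too, allowing precursors up to at least m/z 1000. Redo every search made from these MGFs, including those that gave hits, since most carotenoids are also above 500 and their scores may change. Move the old files out of the search folder first so they can't be picked up again.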